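A night in rapamycin can kill a freshly made yeast knockout while sparing the library strain that lacks the same gene. Repeated culture has probably selected compensating mutations in the library copy, so plans based on it overestimate survival.

Elsewhere in yeast genetics, a deletion can appear to cure a heat-sensitive mutant when the cells have really regained their unstable protein, possibly through another mutation. Separate isolates can mislead together. In both examples, growing a sick strain gives any variant that eases the sickness an opening.

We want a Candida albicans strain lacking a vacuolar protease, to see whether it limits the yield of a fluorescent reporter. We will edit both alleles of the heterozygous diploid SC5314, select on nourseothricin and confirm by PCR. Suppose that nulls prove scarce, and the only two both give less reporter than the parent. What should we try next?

The strains being measured would be rare survivors of a possibly costly change.

| Part | Library knockout | Heat-sensitive mutant | Our strain |
|---|---|---|---|
| Burden | Missing gene | Unstable protein | Missing protease |
| Suspected escape | Compensating mutation | Mutation restoring protein | Favourable alleles made homozygous |
| False inference | Knockout tolerates drug | Deletion cures defect | Protease is dispensable and aids yield |

Loss of heterozygosity (LOH) needs no new point mutation, since the variants are already present. It can span most of a chromosome in every null, possibly because other cells die, and could move yield either way.

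Before making more clones, sequence both nulls, their immediate parent and single-allele deletions made by the same method. Look along every chromosome for runs where allele fractions leave 0.5 for 0 or 1. LOH equally common in controls implicates editing, whereas LOH confined to nulls suggests selection. If both nulls have large tracts, their agreement proves neither dispensability nor an effect on yield. Measure yield in each against its own add-back, and limit the conclusion to that background.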